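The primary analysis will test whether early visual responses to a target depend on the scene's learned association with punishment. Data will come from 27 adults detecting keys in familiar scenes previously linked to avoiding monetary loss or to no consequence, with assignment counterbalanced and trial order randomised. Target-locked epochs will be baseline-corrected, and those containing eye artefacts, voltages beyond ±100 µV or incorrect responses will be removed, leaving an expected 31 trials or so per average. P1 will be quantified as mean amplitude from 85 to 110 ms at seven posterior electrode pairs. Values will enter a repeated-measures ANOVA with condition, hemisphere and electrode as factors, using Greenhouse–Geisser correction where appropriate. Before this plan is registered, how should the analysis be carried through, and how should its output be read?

Each P1 value averages a 25 ms window over about 31 cleaned trials, and the condition effect is tested on within-participant differences pooled across 14 electrodes. Among 756 values, one beyond three standard deviations is unsurprising. Even a 10 µV error in one would shift the group difference by only about 0.03 µV, and an isolated extreme also inflates the error term, so it would not plausibly create significance. All values passing the stated criteria will be retained.

The primary test is the main effect of condition, F(1,26), at α = 0.05, reported with the mean difference, its 95% confidence interval and partial eta squared. Greenhouse–Geisser correction applies only to terms involving electrode. Interactions with condition are secondary and will receive Holm-corrected follow-up tests.

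A significantly larger P1 in loss-associated scenes will indicate that the learned association enhances early visual processing of the target, and a smaller one that it reduces it. A nonsignificant result will mean no modulation was detected, with the interval showing which effect sizes remain plausible.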